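To test whether a peptide binds cell-surface sugars, researchers compare normal hamster cells with mutants lacking those sugars. Sugar-producing cells of unknown origin can, however, take over the mutant stock within weeks. Both cultures then bind alike, and a real dependence is missed.

To test an integration inhibitor, researchers count HIV reporter copies in T cells. Untreated cultures lose copies as they divide, probably because cells expressing viral genes fall behind. If the drug also silences the reporter, treated cultures keep theirs, and a late count conceals the inhibition.

Whatever the mechanisms, both comparisons fade as one kind of cell replaces another.

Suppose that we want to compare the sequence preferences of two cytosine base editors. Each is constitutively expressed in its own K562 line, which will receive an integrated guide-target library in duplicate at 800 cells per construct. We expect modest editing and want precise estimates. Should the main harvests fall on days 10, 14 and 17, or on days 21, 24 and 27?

The second schedule allows more time for editing, but also for replacement, and even a small growth advantage compounds. If active editor is costly, as is plausible but unproven, edited cells will lose ground like the T cells expressing their reporter. High coverage cannot prevent this. In K562, editing can decline and replicates diverge from about three weeks, so a late comparison could understate both editors and blur their differences.

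Choose days 10, 14 and 17. The early harvest that suits the T cells should not be copied, since editing may still be rising during the first week. Confirm the window for each editor with additional samples on days 3, 6, 21 and 27, looking for near-maximal editing at protospacer positions 4–8 and agreement between replicates and successive days. Pool reads over that window within each replicate before comparing the editors.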